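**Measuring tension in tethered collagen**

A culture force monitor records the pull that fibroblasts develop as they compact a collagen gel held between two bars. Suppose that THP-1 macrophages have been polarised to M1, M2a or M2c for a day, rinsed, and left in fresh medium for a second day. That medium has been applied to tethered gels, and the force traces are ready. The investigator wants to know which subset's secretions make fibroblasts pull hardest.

These traces may understate subset differences, because the rinse discards the early M1 burst of TNF-α, IL-1β and IL-18. First-day medium retains the burst, but also contains LPS and IFN-γ, which themselves alter compaction. Therefore, assay each subset's first-day medium and add recombinant factors to fresh medium at the measured concentrations, omitting the polarising agents. Check that this mixture, with the agents restored, reproduces the force obtained with first-day medium. If it does, compare the agent-free mixtures. Evidence for this timing is limited, so confirm it by assaying both days.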